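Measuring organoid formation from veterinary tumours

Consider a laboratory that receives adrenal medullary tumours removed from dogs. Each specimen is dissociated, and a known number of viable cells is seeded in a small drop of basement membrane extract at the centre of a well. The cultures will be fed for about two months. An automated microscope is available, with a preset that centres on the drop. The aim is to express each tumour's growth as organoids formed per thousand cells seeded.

The place where cells are seeded need not be the place where organoids form. In adult human pheochromocytoma cultures, cells can leave the matrix and produce organoids outside it from about the second week. Cells remaining inside form a network that contracts, around week four, into a dense cluster. A centred image can therefore show one impressive mass while omitting the real yield. The human evidence is limited and may not apply to dogs, so location must be established by observation.

Replace the preset with a 4× wall-to-wall tile scan covering the floor and the drop's depth. Acquire it at seeding and weekly, marking the original outline. Using one size threshold, and excluding aggregates present at baseline, tally outside organoids, inside organoid-like structures and dense clusters separately. Yield is 1,000 × organoids ÷ viable cells seeded, reported by location and day, with dense clusters omitted.

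Handling must protect the same area. Pipette spent medium from a clear spot and inspect it. At harvest, save the medium and floor rinse before dissolving the matrix, keep clusters apart, and rescan for anything left behind.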